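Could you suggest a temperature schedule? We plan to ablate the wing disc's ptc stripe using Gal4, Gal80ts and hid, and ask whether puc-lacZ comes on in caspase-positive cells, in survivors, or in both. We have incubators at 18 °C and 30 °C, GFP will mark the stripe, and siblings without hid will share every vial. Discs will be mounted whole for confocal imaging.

Most people would worry that warming alone activates JNK, but your siblings without hid will show whether it does. My concern is that you need a signal from cells that are falling apart. Deterioration can weaken a label until something real reads as nothing. In the brain, degenerating myelin sheaths can look broken by confocal microscopy where thin membrane still connects the pieces, probably because it is too dim to detect. Healthy sheaths look fine and give no warning.

Bright survivors would offer you the same false comfort. Cells deep into apoptosis have little puc-lacZ left, probably owing to the death process, so you could mistake a shared response for one confined to the living.

Raise the larvae at 18 °C, give them 6 h at 30 °C, and dissect after another 6 h at 18 °C. That reveals the reporter in both groups, whereas a 16 h pulse with recovery leaves it mainly in survivors. Fix some discs as the short pulse ends too, expecting caspase but little reporter, which takes hours longer to appear. Then adjust from the staining. If recovered discs have active caspase and baseline reporter, extend recovery. If killing is heavy and only survivors are labelled, cut the pulse.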